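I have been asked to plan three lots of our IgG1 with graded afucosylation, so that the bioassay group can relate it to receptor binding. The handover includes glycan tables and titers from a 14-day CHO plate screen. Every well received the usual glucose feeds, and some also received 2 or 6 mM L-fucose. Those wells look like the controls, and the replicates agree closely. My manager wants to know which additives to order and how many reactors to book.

The order depends on whether I can cross fucose off, and I can't yet. A sugar can look inert as a small bolus over full glucose, yet work when it replaces much of that glucose. Close replicates only show that this regimen is reproducible. I'll write "inactive as a bolus" and run another plate first.

With S as the usual grams of glucose per feed, I'll give f × S of fucose and (1 − f) × S of glucose at every sugar feed from day 4. I'll set f to 0, 0.08, 0.17, 0.33 and 0.67. Fucose is poor fuel, so I must watch glucose, viability and osmolality, and lower f if glucose runs out. High fractions could cost about a fifth of the titer.

My readout will be total afucosylated minus high-mannose glycans, normalized to controls afterward.

The evidence doesn't separate sugar ratio from dose and timing, and labs disagree, so I'll also give matching doses on matching days over full glucose. If a graded response appears, I'll book pH-controlled reactors to confirm it before promising three lots.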